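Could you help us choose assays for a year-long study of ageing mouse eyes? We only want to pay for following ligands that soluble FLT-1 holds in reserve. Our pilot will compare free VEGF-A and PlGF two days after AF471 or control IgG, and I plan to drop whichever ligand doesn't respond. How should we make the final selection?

That rule could drop PlGF wrongly. AF471 lowers preloaded VEGF-A signal on mouse FLT-1-Fc plates without lowering PlGF-2 signal, so your pilot might leave a reserve untouched.

The explanation is still open. The antibody might reshape FLT-1 so that only VEGF-A loosens. Alternatively, PlGF-2 might cling to plastic or blocker, with little PlGF in the eye anyway. You can choose your panel without settling the mechanism, provided you control for sticking.

Give replicate FLT-1-Fc and identically blocked Fc-only wells 2 ng/ml of either ligand for two hours at room temperature. Maintain that concentration through six hours with AF471 or isotype, bracketing ocular exposure. Wash, measure within the linear range and subtract Fc-only values. Improve blocking or detection if isotype wells have little signal left.

Trust the pilot for a ligand only if the ocular dose removes most receptor-dependent signal and your ELISA is sensitive and specific for free ligand. Otherwise, measure complexes or try FLT-1 knockdown, which remains unproven for revealing PlGF. Keep that ligand in the budget meanwhile.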